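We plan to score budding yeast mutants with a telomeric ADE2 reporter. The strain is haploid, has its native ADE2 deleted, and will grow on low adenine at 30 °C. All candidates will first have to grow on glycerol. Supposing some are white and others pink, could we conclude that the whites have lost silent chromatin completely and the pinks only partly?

Petites are the familiar source of false whites, but growth on glycerol excludes them.

My concern is grading a defect on a scale with no known null. Strain background may keep complete loss short of the extreme, while unrelated faults reach it.

Fission yeast's otr1R::ade6+ reporter can behave this way. There, clr4∆ lacks H3K9 methylation and is nearly white with endogenous ade6-m210, yet pink with the deletion allele ade6-DN/N, making matching pinks the right picks. Whiter colonies can reflect chaperone, transcription or pigment defects. If your system is similar, your ranking could be backwards.

That is only a suspicion, since the cause is unknown and results are mixed even in fission yeast. Check by plating the parent and sir2∆, with your reporter and native deletion, beside the candidates. Treat those matching sir2∆ as possible complete losses, even if pink. For anything whiter, measure ADE2 RNA and Sir protein occupancy before concluding that silent chromatin is gone.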